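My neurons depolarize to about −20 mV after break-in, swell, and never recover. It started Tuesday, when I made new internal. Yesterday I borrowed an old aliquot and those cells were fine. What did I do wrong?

Your new internal is almost certainly the problem, and my best bet is that it's hyperosmotic from a weighing, dilution or final volume error. That draws water into the cell after break-in, making it swell and become leaky.

Measure the old and new batches on an osmometer. You want about 280 to 295 mOsm, or roughly 10 to 20 below your bath. A high reading means too much solute or too little water, so check stock concentrations and how much KOH you added. A very low reading suggests you left something out.

If osmolarity matches, the next suspect is too little potassium, from picking up sodium gluconate or a cesium salt. Either depolarizes cells while giving a normal osmometer reading, so check the actual bottles. Then measure pH, which should be 7.2 to 7.3, since HEPES, EGTA and ATP can leave the solution quite acidic. Finally, if your recipe includes calcium, too much of it or too little EGTA will kill cells quickly, as can using CaCl2 in place of MgCl2. Missing ATP usually causes slower rundown.

Whatever you find, discard the batch and remake it. A typical recipe is, in mM, 130 potassium gluconate, 10 KCl, 10 HEPES, 0.2 EGTA, 4 MgATP, 0.3 NaGTP and 10 sodium phosphocreatine, though your old one is the best guide. Recalculate the masses from the formula weights on the bottles and dissolve in about 80% of the final volume. Add ATP and GTP last, on ice, and adjust pH with KOH afterward. Then add water gradually until you reach the target osmolarity, which should happen near the expected volume. Filter, aliquot and freeze.

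Test the remake against the old internal on one coverslip, watching three cells each for ten minutes. If it still fails, replace the stocks and water, and have a colleague make a batch independently. Save a few aliquots of every good batch for this comparison.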